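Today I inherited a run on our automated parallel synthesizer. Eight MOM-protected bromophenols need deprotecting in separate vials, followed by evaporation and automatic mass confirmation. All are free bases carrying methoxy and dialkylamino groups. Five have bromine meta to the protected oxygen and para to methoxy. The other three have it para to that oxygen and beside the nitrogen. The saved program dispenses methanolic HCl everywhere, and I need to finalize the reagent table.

I cannot treat these as eight equivalent vials. The five meta isomers may well tolerate HCl, but the other three could lose bromine or exchange it for chlorine. Their donors probably make bromination reversible in acid. Changing the counterion comes before shortening the program, because with HBr the liberated halogen is Br₂, which can rebuild the right compound.

Those three get a separate block and a chloride-free dispensing line, with no scavenger. Each 0.20 mmol portion goes into 2.0 mL of dry methanol at −60 °C, followed slowly by 60 µL of acetyl bromide. If the instrument cannot manage that temperature or reagent, I will dose by hand. After 30 minutes cold and about 12 hours at room temperature, I will verify conversion and evaporate to the hydrobromides. Halide analysis will give their formula weights.

Finding the expected mass would also pass a mixture. For all eight, I will add searches at 44 below the ⁷⁹Br ion for chlorination and 78 below for debromination. There is little evidence across substrates, so small test vials come first.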